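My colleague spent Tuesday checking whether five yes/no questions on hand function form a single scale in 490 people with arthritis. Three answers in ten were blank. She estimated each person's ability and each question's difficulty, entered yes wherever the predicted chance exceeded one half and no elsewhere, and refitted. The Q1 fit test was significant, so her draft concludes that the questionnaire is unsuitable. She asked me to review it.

Rounding predictions and refitting is routine, but it makes the inserted answers deterministic, and the new fit inherits that distortion. At this level of missingness, Q1 may reject a true Rasch model most of the time. Her conclusion is therefore unsupported.

She should rerun the unfilled data using marginal maximum likelihood. If filling is necessary, she should draw yes with probability 1/(1 + exp(difficulty − ability)), only for people with at least three answers. Either route brings false rejections much closer to nominal. How close depends on her code, which she can check by simulating valid responses and deleting 30%.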